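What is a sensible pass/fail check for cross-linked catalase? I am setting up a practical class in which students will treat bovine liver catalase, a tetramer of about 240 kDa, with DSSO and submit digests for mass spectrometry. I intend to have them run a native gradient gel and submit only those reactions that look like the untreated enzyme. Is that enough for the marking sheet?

Best answer: That rule could fail students whose catalase is perfectly usable. Native human alpha-2-macroglobulin partly separates into dimers on pore-limited native gels after DSSO, although it elutes as a tetramer in size-exclusion chromatography (SEC). Whether catalase does likewise is not established, so check for it before the class.

If smaller bands appear, keep the reaction. Choose an SEC resin that separates 240 kDa from about 120 and 480 kDa, and run the treated enzyme and a solvent-only control at the same concentration. Collect the tetramer peak, omitting shoulders and any larger species. This tells you whether intact enzyme can be recovered, though it won't reveal where the gel's smaller bands came from.

A control that also comes apart means your stock or column conditions need attention first. An intact control with too little treated tetramer is a real failure, and that reaction should be repeated with less DSSO.

On the marking sheet, pass any reaction that yields enough well-resolved tetramer, and have the students digest those fractions.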